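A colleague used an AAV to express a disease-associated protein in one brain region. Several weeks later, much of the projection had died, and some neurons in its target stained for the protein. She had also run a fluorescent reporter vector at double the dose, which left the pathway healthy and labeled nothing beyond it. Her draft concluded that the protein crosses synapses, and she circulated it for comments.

The conclusion does not follow. Dying terminals may release vector that transduces their targets, and this could explain all her staining. Doubling the reporter dose tests nothing about that route, because those axons never broke down.

She should mix reporter with the toxic vector and compare against reporter alone, matching capsid, promoter, timing and total particles. Downstream reporter only in the mixture would mark the spread as nonspecific. Because vector release rests on indirect evidence, she should also probe target neurons for transgene RNA. Meanwhile, her draft cannot favor protein transfer.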